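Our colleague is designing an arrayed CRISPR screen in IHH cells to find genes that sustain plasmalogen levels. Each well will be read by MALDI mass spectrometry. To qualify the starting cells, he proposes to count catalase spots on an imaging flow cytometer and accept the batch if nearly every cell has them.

Catalase spot counts would also pass cells lacking PEX7, which cannot import PTS2 enzymes and have little plasmalogen left to lose. This happens in IHH, though its reach beyond one stock is unknown.

He should add a thiolase channel, with HepG2 as the import control. Diffuse thiolase beside spotted catalase disqualifies the batch. He must also compare baseline plasmalogens with control fibroblasts regardless of the images, and do likewise for HepG2, which can be almost empty of them. Unless a liver line passes both checks, he should screen in control fibroblasts.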